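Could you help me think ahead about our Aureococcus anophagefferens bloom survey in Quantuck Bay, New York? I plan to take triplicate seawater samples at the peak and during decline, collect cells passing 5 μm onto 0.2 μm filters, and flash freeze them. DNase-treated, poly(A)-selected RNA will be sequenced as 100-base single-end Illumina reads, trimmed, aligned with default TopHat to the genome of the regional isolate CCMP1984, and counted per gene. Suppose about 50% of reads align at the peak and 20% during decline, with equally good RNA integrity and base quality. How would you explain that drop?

The natural explanation is that Aureococcus supplies a smaller share of the community's mRNA as the bloom declines. Your filters also catch other small algae and heterotrophic protists, whose polyadenylated transcripts get sequenced but mostly won't align.

Could a shift towards strains less like CCMP1984 do the same thing? Default TopHat allows two mismatches per read, so losing 60% of previously alignable reads would take roughly 3% divergence across expressed sequence, in nearly the whole late population. That is a lot to expect within one species during one bloom, especially with a reference from the same region. At a more plausible few differences per thousand bases, you would lose only a few percent of reads at most, and any mismatch common to both dates would barely affect the comparison.

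With RNA integrity and base quality also equal, I would read the drop as Aureococcus falling from about half to about a fifth of the sampled poly(A) RNA. Fewer cells, less mRNA per cell and growth of other eukaryotes can all contribute to that.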